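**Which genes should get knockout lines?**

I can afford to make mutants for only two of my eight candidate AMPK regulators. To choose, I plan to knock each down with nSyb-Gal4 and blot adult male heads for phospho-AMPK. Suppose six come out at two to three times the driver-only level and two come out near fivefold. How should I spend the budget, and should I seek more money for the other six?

**Best answer:** Before spending anything, blot your candidates beside a non-targeting hairpin crossed to the same driver, ideally in the same background. With nSyb-Gal4, even a hairpin that targets no fly gene lifts male head phospho-AMPK about two- to threefold. Driver-only flies cannot show you this, and it could account for all six modest results. If those six match the control, they remain possible regulators, but the blots give you no case for more funding. Put your money into the two fivefold candidates once they clearly exceed that driven control.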